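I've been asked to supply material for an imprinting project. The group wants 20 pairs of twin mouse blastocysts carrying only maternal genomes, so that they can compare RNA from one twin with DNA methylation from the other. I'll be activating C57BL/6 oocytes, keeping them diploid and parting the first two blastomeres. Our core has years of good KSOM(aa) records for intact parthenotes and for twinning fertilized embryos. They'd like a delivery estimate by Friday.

Normally I would quote from the core's records, but none of them covers embryos that are both parthenogenetic and halved. That combination can do badly in KSOM(aa) that suits each condition separately. I could promise twenty pairs and deliver a handful.

So on Friday I'll give them a pilot date. I'll order SAGE 1-Step as my starting medium and GM501 as a second single-step human IVF option. Each gets roughly 25 halved parthenotes from the same activations, with intact ones alongside. I'll part the cells within five hours of division, grow them individually for 72 hours, and note whether both, one or neither forms a blastocyst. If the halves stall while controls flourish, I'll try another medium before doubting my hands.

Only then can I quote an oocyte number: 20 divided by the product of diploid 2-cell yield, pair survival, the two-blastocyst fraction at its lower confidence bound, and sample recovery.

I don't know that C57BL/6 shares the problem, since it has been seen in just one lab, with B6C3F1. Spare pairs can go into our KSOM(aa) to check.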